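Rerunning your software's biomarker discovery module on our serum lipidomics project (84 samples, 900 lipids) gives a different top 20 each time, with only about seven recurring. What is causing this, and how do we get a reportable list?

The likeliest cause is randomness in the data splits or model fitting, acting on a small dataset with many correlated lipids. Species in the same class often carry nearly the same information, so small changes decide which reaches the top 20. Weak signal may contribute too: if only a few lipids separate your groups, the remaining places fill with noise. I can't confirm the module's settings from here, so run it twice with identical input and a fixed seed. If the lists still differ, try a single thread and check for random imputation. A fixed seed makes the list repeatable, but no more reliable.

To distinguish redundancy from noise, cluster the lipids at an absolute Spearman correlation of about 0.8. If the changing entries come from the same clusters, you have stable groups with interchangeable members. If they are unrelated, the lower ranks are probably noise.

For a reportable list, repeat the selection on 200 or more stratified half-samples, keeping any samples from one person together, and record how often each lipid and cluster is chosen. Set a cutoff beforehand, typically 70 to 80%, and accept however many pass. Your seven are promising, but recurring on the same samples is an easier test than this. If the module can't resample, export the matrix and use the R package stabs.

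Estimate performance separately with repeated five-fold nested cross-validation, keeping imputation, scaling and selection inside the training folds, and compare against shuffled labels. Also check that the survivors aren't tracking run order, fasting status or statin use, or representing different adducts of one lipid.

Report each candidate's selection frequency, fold change with confidence interval and correlated partners, along with the seed and software version. If nothing passes, fall back on covariate-adjusted limma tests at 5% FDR and lipid class summaries. Either list remains a set of candidates until confirmed in independent samples.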